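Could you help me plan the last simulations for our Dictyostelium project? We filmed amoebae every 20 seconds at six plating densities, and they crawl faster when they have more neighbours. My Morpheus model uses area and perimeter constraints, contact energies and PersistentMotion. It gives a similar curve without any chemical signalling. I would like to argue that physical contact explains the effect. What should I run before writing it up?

Your priority is to find out whether the simulated amoebae gain speed by breaking up and passing through each other. Nothing you list forbids that, and centroid tracks would conceal it.

1. View the densest runs with a different colour for each amoeba. Count its separate pieces, joining those that meet across periodic edges, and plot the proportion of split cells against density.
2. Add ConnectivityConstraint and repeat all six densities with otherwise identical settings. This is the decisive comparison, because a rising speed curve can become a falling one.
3. Check single amoebae against your sparse recordings, since the constraint blocks some moves. Retune if needed, then try other plausible propulsion strengths and contact energies. The range affected by this artefact is not established.
4. Compare directional persistence with your films. Extra speed without extra persistence should increase your suspicion.

If the acceleration goes away with the splitting, this model cannot support your argument. If it remains, remove ingredients in turn to identify the cause. Ruling out secreted signals will still take experiments.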